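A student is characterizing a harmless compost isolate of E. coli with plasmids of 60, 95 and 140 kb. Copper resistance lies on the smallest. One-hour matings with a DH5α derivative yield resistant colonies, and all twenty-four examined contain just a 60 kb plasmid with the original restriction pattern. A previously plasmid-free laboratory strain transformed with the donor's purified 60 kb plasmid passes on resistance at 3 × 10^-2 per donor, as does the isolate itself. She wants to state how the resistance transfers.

The observed frequency is the sum of two contributions:

f = d + Σ r(i) × c(i).

Here d is transfer of the unchanged plasmid, r(i) is the frequency of a particular fusion or transposition, and c(i) is the frequency at which its product transfers and establishes.

When f is around 10^-7 or lower, the second term may dominate. The recipient can then determine which products appear, even among recA⁻ laboratory E. coli. One would divide the colonies among several recipients and re-mate each product from a common host. Findings on that effect vary between laboratories, so the comparison would also serve to check it.

Here, however, the donor's own plasmid transfers at 3 × 10^-2 from a host containing no other plasmid. That measures d directly and gives d ≈ f. Rare rearrangements contribute negligibly, as the unchanged restriction patterns also indicate.

One recipient is therefore enough. She should calculate transconjugants per donor for replicate matings, give the recipient and conditions, and report that copper resistance travels on a self-transmissible 60 kb plasmid.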